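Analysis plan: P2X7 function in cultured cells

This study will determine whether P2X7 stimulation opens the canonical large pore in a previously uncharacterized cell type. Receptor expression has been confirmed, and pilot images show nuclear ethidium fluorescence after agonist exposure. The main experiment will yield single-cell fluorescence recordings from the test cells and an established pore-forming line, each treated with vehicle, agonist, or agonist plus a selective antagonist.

Ethidium can enter cells that exclude larger dyes, so matching the control's ethidium-positive fraction will not establish the pore. We will therefore record TO-PRO-3 uptake in parallel wells.

For each dye, attached cells exceeding the vehicle mean plus three standard deviations will count as positive. We will compare both percentages and first crossing times between lines, because endpoints hide lags. A pore claim will require antagonist-sensitive uptake of both dyes. Provided the control admits both, ethidium-only entry will be reported as permeability without a detectable large pore under the tested conditions.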